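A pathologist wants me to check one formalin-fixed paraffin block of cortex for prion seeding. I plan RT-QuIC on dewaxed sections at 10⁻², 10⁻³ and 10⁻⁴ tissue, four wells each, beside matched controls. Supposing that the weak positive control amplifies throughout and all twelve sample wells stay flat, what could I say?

An insensitive run would be the usual fear, but the weak control would answer that.

I do notice the heavy loading, which can buy detection at the price of false alarms. Dewaxed negatives sometimes react at 10⁻² and 10⁻³, for unexplained reasons, and blades can carry seeds between blocks. To trust a positive, I would want new trimming and sampling blades, clean recuts if in doubt, and one dilution validated against many negatives, starting at 10⁻⁴.

But both problems mislead by adding signal. They might well affect this plate, yet neither could produce twelve flat wells. I would need no recut, and would report no seeding activity detected in this sample, without claiming to exclude disease.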